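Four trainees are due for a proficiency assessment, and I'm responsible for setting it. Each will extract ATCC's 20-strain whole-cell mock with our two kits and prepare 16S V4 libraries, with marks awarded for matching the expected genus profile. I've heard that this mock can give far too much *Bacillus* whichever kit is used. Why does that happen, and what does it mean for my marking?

The cause hasn't been pinned down. The excess itself is established for some of this material, sometimes exceeding 30% of reads where 6% or so is predicted. Something particular to the ATCC product is the likeliest explanation, because the same methods do reasonably well on Zymo's cell mock. But the two contain different species, so a common bias against or toward ATCC's organisms could also do it. So could a miscalculated expectation.

Whichever it is, I can't treat that mismatch as evidence of poor technique. I'll verify the target using our lot certificate and 16S copy numbers. Then everyone, including me, will extract both suppliers' mocks in duplicate with each kit.

If one mock is severely skewed in the same way across all kits and operators, I'll explain that on the assessment sheet and remove it from the accuracy marks. Any preference between kits will rest tentatively on the other. Without such a pattern, both mocks stay in.

I'll mark trainees on duplicate agreement and recovery of the retained material, and deduct nothing for a *Bacillus* excess that we all share.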